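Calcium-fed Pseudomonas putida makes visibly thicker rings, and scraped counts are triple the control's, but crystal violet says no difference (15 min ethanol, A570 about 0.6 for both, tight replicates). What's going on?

My best bet is that ethanol leaves more dye behind in the thicker rings, which tight replicates can't reveal. Look for purple in the emptied wells, then add equal volumes of 10% acetic acid to all of them, including controls. Shake gently for an hour and read at 570 nm against acetic acid, repeating if colour remains. More dye from the calcium wells confirms it. Report both fractions, and sum them only using dye standards in each solvent, since absorbance depends on the solvent.

If the acid releases little from either group, the extra biomass may be washing off during staining. Watch the rings through each rinse, wash gently and fix at 60 °C for an hour before staining.

Also make sure both stain and solvent cover the ring, for example 125 µL and 200 µL for a 100 µL culture. If the mismatch survives all that, report the counts, since crystal violet also measures matrix and dead cells.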